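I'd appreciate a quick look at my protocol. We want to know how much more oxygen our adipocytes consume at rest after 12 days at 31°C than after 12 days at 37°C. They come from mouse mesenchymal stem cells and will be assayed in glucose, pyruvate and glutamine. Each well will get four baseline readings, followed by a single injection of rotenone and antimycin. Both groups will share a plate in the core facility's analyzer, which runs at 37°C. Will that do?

Yes, it will. Assay temperature becomes a trap when you compare FCCP-stimulated maxima in these cells, because the adapted group's advantage shows at 31°C and vanishes at 37°C. That comparison calls for runs at both temperatures.

You are measuring only basal respiration, which is roughly 2.5 times higher in adapted cells whichever of those temperatures you assay at. Average the stable baseline readings, subtract the rate after rotenone and antimycin, normalize to cell number, and divide the adapted value by the control value. Go ahead with your 37°C run.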